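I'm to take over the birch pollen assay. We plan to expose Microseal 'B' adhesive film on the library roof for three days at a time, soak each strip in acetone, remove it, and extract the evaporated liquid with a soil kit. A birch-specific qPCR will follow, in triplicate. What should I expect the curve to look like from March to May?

Before sketching a peak, I should trace where the sample goes. What enters the kit is a washing of the collector, and the collector itself goes in the bin. Any measurement made that way depends on the catch coming off, surviving the move and still being extractable. If one of those fails, a full trap reads like an empty one.

Here the grains must get from glue to acetone to dry residue, so any loss would push my curve down. I might date the season's start too late, or miss it entirely. With fungal spores on adhesive PCR film, an acetone or ethanol soak can leave no qPCR signal at all, for reasons unknown. For pollen that is only a suspicion, but it means I can't promise a peak.

Those spores yield about as much DNA as pipetted ones when the film itself is bead-beaten, and Microseal 'B' stays intact under that treatment. So I'll try a loosely folded 3 × 1 cm piece in a PowerSoil Pro tube with 800 µL of lysis buffer. Before March, I'll dry a tenfold pollen series onto film overnight and extract it beside identical aliquots without film, unused film and reagent blanks. If direct beating suits pollen, copies with film divided by copies without should be near one, and I'll use it for the roof strips.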